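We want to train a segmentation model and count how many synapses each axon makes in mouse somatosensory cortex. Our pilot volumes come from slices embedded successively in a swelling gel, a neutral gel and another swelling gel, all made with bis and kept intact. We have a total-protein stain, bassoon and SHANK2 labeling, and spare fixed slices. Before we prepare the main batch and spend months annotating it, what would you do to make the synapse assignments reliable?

Quench leftover vinyl groups between castings, and validate the preparation before annotating. Assigning a synapse requires following its axon correctly, and a model cannot reliably recover continuity lost in the specimen.

Some bis molecules join a gel by just one end. When you cast straight into that gel, their free ends join the growing network. These ties should hinder chain rearrangement and may leave expansion reduced or uneven. The groups are covalently attached, so they must be reacted away.

1. Image the anchored slices, embed them in acrylamide/acrylate with about 0.075% bis, denature, and expand about fourfold.
2. Incubate in pure water containing 0.2% ammonium persulfate and 0.2% TEMED for 2.5 hours at 37 °C, shaking gently. Include no monomer.
3. Give two 30-minute water washes, first at 37 °C and then at room temperature, to prevent premature setting of the next mixture.
4. Apply your antibodies and re-expand in water.
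5. Cast uncharged acrylamide throughout the sample. Without this support, expect to lose about half the width in the next monomer soak.
6. Repeat steps 2 and 3 for the support gel's own vinyl groups, confirming that the labels stay bright.
7. Infiltrate the last swelling gel, polymerize it, and expand in water.

Track landmarks throughout. Total expansion is the factor retained when the last gel sets multiplied by its subsequent swelling. Shrinkage in monomer points to weak stabilization, whereas poor final swelling points to bonded networks, excess bis or poor sodium acrylate.

How much quenching alone helps remains uncertain, so prepare neighboring slices with and without it. Register each to its starting image and compare scale, residual distortion and thin axon continuity. Bassoon and SHANK2 should sit about 150 nm apart after scale correction. Then collect your training volumes with the preparation you will use for the main batch.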